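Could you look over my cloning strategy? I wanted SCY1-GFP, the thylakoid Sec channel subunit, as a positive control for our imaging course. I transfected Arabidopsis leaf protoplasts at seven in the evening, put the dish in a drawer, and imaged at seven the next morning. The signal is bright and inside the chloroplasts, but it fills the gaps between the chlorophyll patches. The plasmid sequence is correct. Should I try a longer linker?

Change the lighting before you reclone. In a dark drawer, SCY1 is imported but can stall in the stroma.

Repeat the transfection and hold half the cells under growth lights and half in darkness, in W5 at 22 °C for 12 hours. Use plants on a reversed 12-hour light, 12-hour dark cycle so this coincides with their daytime. Treat a soluble stromal marker identically.

Expect SCY1's Pearson correlation with chlorophyll to be around zero in darkness and roughly 0.7 in light. If it shifts and the marker does not, keep your construct and teach with illuminated cells.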